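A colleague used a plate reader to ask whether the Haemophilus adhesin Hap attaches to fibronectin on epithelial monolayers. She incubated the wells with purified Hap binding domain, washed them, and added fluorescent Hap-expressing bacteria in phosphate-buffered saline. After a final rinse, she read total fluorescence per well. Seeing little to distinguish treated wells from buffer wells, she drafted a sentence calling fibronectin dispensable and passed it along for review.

The sentence should wait for an experiment with a different blocker. Hap mediates bacterial aggregation, so domain left on the monolayer could conceal fibronectin and simultaneously tether bacteria through their Hap. A plate reader cannot distinguish those tethered clusters from bacteria attached directly. Plain saline without zinc does not exclude the possibility.

Use a nonaggregating domain from another fibronectin-binding adhesin, after confirming that it competes with Hap on purified fibronectin. Put it on the same plate as buffer, Hap domain, and a related inactive domain. Begin at 6 µM for 40 minutes at room temperature, wash, and allow bacteria one hour at 37 °C. Subtract the signal from Hap-negative bacteria, then calculate 100 × treated signal / buffer signal in three independent runs. Image matching wells and have someone unaware of the treatments score the fraction of bacteria in clusters.

If only the replacement lowers the signal, shared ligands are supported. New clusters in Hap-treated wells would point to bridging, which is still conjecture here. Selective capture of Hap-positive bacteria on domain-coated plastic would test it.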